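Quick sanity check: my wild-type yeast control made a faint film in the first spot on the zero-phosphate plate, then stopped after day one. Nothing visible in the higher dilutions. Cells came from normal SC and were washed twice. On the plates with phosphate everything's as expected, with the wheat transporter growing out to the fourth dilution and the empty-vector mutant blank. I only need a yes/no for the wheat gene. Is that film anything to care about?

No, that film is normal. Yeast grown in SC store phosphate as vacuolar polyphosphate, which washing doesn't remove. It supports a few divisions before running out, enough to show only in the densest spot. Meaningful phosphate contamination would give continued growth, including in the higher dilutions.

Growth to the fourth dilution against a blank empty vector is a clear yes: the wheat gene complements the mutant. There's no need to repeat the assay or add a starvation step because of the film. Photograph the plates with the controls in the same frame, note the day and phosphate concentration, and move on.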